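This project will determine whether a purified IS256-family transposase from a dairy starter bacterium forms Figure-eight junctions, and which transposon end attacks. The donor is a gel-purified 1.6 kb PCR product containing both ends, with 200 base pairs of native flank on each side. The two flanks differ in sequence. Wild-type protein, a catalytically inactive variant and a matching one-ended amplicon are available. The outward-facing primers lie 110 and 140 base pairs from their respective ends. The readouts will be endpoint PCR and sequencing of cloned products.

The donor will be used as prepared. Supercoiled plasmid donors can hide end joining by an active copy-out/paste-in transposase, and are best linearized before protein is added. This donor is a PCR product and is already linear, so it needs no digestion, and a negative result will not be attributed to supercoiling.

1. Wild-type protein will be incubated with the two-ended donor in magnesium-containing buffer. We will start at 0.25 micromolar protein, since concentrations of a few micromolar risk aggregation. A time course will set the incubation period.
2. Controls will comprise wild-type protein with the one-ended amplicon, inactive protein with the full donor, and donor alone. All will receive the same molar amount of DNA.
3. Reactions will be stopped and cleaned up, and equal portions will be amplified with the outward-facing primers. PCR is needed because joining may be too inefficient to see directly.
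4. The expected product length is the sum of the two primer-to-end distances and the spacer. Allowing a provisional spacer of 6–8 base pairs gives 110 + 140 + 6–8, or 256–258 base pairs. Sequencing will establish the true spacer length for this enzyme.
5. A band of about that size that is absent from the controls will be cloned. We will screen a few dozen colonies, because genuine junctions may be a minority.
6. A clone will count as a junction if it contains both ends separated by a short spacer matching a donor flank. The end whose flank supplied the spacer will be scored as attacked, and the other as attacking. Both directions will be allowed.
7. If no junction appears, we will check the protein by integrating precleaved end oligonucleotides into a supercoiled target. These will exceed 25 base pairs and include the full subterminal binding site.

We will report whether joining was detected and which directions occurred. Endpoint band intensity will not be used to estimate a rate.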